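When a signal needs two things to go right, its absence can't tell you which went wrong. Electron microscopists judge motor binding to microtubules by a diffraction line. But the line requires orderly motors, so a mutant that binds well and wobbles looks scarce.

Plant biologists watch for a fluorescent sensor to reach membranes as a lipid builds up. The lipid can soar while the sensor stays put, possibly because other proteins get there first. In both cases the thing sought is present, and the means of showing it fails.

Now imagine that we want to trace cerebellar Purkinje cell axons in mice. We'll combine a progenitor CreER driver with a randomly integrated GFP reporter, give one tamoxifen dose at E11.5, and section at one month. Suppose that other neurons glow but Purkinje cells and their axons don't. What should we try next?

Our signal needs two things too. Recombination is our bound motor or abundant lipid, while making visible GFP is our orderly spacing or sensor recruitment. If Purkinje cells fail at the second, we might abandon a perfectly good induction day.

We can only suspect that here. But reporters do hide captured cells: in the olfactory bulb, TRE-tdTomato-sypGFP barely shows tagged main bulb mitral cells. So leave the tamoxifen alone for now. Cross your reporter to an established Purkinje driver, where it should light those axons. Then repeat the original induction with a reporter at another locus. If Purkinje axons appear, keep the driver and change the reporter.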